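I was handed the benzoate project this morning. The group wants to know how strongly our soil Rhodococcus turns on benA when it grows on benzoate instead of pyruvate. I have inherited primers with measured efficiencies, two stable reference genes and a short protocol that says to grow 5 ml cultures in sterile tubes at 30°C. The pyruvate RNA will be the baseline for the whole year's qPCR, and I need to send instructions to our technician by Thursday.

Normally I would fix medium and temperature and take whatever tubes were stocked, but that assumes the tube leaves the gene alone. In the related *R. equi*, growth in some plastics pushes vapA up dozens of times when it ought to be quiet. The evidence is slim and says nothing about benA. Still, an inflated baseline would flatten a year of results, so I should find out.

I will replace "sterile tubes" with "glass tubes" throughout, right back to the starters, and request three independent cultures per carbon source.

If we want disposables, I will add pyruvate cultures in several tubes from each lot, filled, shaken and harvested like the glass ones. Testing one bag per brand won't do, since the effect can come and go between lots.

For each gene I will take A^(glass pyruvate Cq − sample Cq), with A the amplification per cycle, then divide benA by the references' geometric mean. Lots within the scatter of glass go on our approved list. Otherwise, we stay with glass.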